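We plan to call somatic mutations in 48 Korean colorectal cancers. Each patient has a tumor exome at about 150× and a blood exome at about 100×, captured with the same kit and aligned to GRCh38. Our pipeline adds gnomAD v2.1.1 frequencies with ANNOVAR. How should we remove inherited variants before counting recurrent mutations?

Start from where the reads come from. A tumor sample with purity p contains inherited alleles in both its cancer cells and its normal cells. At a diploid site, an inherited heterozygous allele therefore has an expected read fraction of p/2 + (1 − p)/2 = 1/2, as it does in blood. A clonal heterozygous somatic mutation has an expected fraction of p/2 in the tumor and about zero in blood.

With tumor reads alone, population frequencies must stand in for the blood measurement. On GRCh38, an older gnomAD annotation can then miss very common alleles and leave them looking like recurrent mutations.

Here, however, every patient has a deep blood exome. With n independent, unbiased reads, the chance of never sampling an inherited heterozygous allele is (1/2)^n, or about one in a billion at 30 reads. No database frequency enters that expression, so the release matters little.

Call each tumor against its matched blood, require adequate blood coverage at each candidate, and reject variants with germline support. Go ahead with the existing annotation.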